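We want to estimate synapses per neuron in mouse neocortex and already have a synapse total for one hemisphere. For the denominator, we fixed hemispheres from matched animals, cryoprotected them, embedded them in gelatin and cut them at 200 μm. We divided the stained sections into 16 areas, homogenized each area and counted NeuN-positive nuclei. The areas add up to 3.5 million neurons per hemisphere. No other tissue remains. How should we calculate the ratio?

The denominator should be about 4.9 million neurons. To see why, follow the nuclei from brain to counting chamber.

Suppose area i originally contains N_i neurons. Its tissue is sliced, stained, trimmed and transferred as many fragments, and only a fraction r of its nuclei reaches the suspension. Concentration times volume therefore measures

c_i = r × N_i.

If r is common to all areas, their sum is S = r × N. Adding areas preserves the shortfall. Replicate aliquots cannot expose it, because they all sample what survived. Nor can r be derived from blade geometry, which accounts for only a few percent. This kind of processing can lose 25-30% even without washes or visibly missing pieces, probably through many small handling losses.

Finding r requires a second measurement. An unsectioned opposite cortex, dissected whole with the same outer borders and treatment of white matter, gives a total T that approximates N. Hence

F = 1/r = T/S, and N_i = F × c_i.

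With paired hemispheres, you would calculate F for each mouse, check that the factors are similar, and correct each mouse before averaging. You would also check T against independent counts of the same structure, since the corrected sum equals T automatically.

You have no intact side, but your preparation is the kind for which F is near 1.4. This gives 3.5 million × 1.4 = 4.9 million neurons. The factor rests on limited evidence, so allow at least 1.25-1.6, or about 4.4-5.6 million, and calibrate on a few new mice when possible.

Divide your synapse total by 4.9 million and carry that range through. Using the raw sum would inflate the ratio by about 40%. Report the raw count too, and label the result as an estimate using a borrowed factor. It assumes equal proportional loss across areas and cell types and cannot repair selective loss.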